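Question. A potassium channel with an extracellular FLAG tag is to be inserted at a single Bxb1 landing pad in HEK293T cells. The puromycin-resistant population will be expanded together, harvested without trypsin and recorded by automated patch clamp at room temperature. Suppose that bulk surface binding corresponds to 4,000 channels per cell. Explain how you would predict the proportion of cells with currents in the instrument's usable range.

Model answer. The instrument samples single cells, whereas the calibration averages over many, whose only tested similarity is drug resistance. A mean places little restriction on how a quantity is shared out. It can even describe a population in which almost no member is near the mean.

Current scales with channel number. If 4,000 channels gives a convenient current, a narrow model will call almost every cell usable. In a broad mixture, some would give no signal and others currents too large to clamp, so the predicted yield would be too high.

One locus plus antibiotic selection cannot justify assuming clonal uniformity. Flp-In pools of some GPCRs extend from undetectable to very high expression, without an established explanation. Whether this channel does so at a Bxb1 site must be tested.

I would initially leave the shape open, comparing negative fractions f of 0, 0.25 and 0.5. Expressers would have a mean of 4,000/(1 − f), with coefficients of variation from 0.35 to 1.5. These are trial values only. If the usable proportion changes between them, measurement is necessary. I would then stain FLAG on chilled live cells, run flow cytometry against the parental line, scale background-corrected signals to a mean of 4,000, and convert each value to a current.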